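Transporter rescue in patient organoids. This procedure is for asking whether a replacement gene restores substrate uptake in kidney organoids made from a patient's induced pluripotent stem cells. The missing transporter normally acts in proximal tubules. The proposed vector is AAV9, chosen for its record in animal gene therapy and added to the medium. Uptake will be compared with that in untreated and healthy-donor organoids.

1. Make AAV6 the lead candidate. It labels human kidney organoids broadly within three days, while equal doses of AAV2 give little signal and AAV9 essentially none, perhaps through differences in receptor use. With AAV9, failed delivery could be mistaken for failed rescue.

2. Leave organoids intact, one per well in a low-adhesion 96-well plate. The gap between serotypes remains in monolayers, so cutting is unlikely to close it.

3. Give a few organoids AAV6 or AAV9 with the same GFP cassette, starting at 100,000 vector genomes per cell, and leave others untreated. Inspect at 72 hours and about a week, since your differentiation protocol could alter the outcome.

4. Section and co-stain for proximal tubule. Widespread fluorescence can miss the cells that need the gene.

5. If AAV6 clearly labels more proximal tubule cells without damage, package the transporter in it.

6. Confirm transporter protein and measure uptake, including a GFP-only control, because reporter coverage does not demonstrate function. Judge the rescue from organoids whose proximal tubules express the replacement.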